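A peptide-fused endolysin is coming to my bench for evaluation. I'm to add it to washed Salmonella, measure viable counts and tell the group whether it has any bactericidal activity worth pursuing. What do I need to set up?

Most people would start with Tris at pH 7.4 and one reading. But that buffer can hide killing that HEPES or pH 8.0 reveals. The evidence covers only one fusion and strain, so I'll check mine directly.

I need both buffers at 20 mM, each at both pH values, with one enzyme dose and matching no-enzyme tubes. I'll plate after 0, 3, 6 and 12 hours at 37°C. Repeatable killing in any condition with surviving controls means I keep the candidate. Otherwise, I'll drop it and list what I tested.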